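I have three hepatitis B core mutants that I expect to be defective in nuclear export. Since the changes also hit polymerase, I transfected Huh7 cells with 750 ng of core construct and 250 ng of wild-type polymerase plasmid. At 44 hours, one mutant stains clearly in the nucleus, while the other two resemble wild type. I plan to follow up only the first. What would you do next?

Your polymerase-to-core ratio is 1:3, high enough that polymerase could be holding core in the cytoplasm and hiding two milder phenotypes. Keep all three mutants and repeat below 1:5, a rough guide drawn from limited experience. Use 875 ng of core construct with 125 ng of polymerase plasmid, alongside wells where empty vector replaces polymerase. Include wild type at the same dose and time with the same antibody, since it can be nuclear itself, and blot for similar expression. Call those two mutants cytoplasmic only if they stay so without added polymerase.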